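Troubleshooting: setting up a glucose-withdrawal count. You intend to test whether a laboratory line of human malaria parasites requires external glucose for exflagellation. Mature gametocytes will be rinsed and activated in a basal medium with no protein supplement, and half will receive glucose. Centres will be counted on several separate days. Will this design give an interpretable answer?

The weak point is the positive control. Without serum or Albumax, P. falciparum NF54 exflagellates inconsistently from one experiment to the next even when glucose is plentiful. With 10% serum it exflagellates fully even in glucose-free RPMI. With 0.1%, the response is complete in added glucose and absent without it. That dose carries an estimated 5 µM glucose, about a twentieth of the half-maximal concentration.

To correct the design, mix 10 µL human serum into each 10 mL of Albumax-free, glucose-free RPMI, and give one arm 2 g/L glucose. Wash three times in the appropriate warm medium, then activate in it at room temperature with 100 µM xanthurenic acid. Count centres after 20 minutes. Rounding does not count, as starved males also round up.

Confirm the setting for your line and serum by running the same culture with glucose and 10% serum. The fed arm must equal this reference, and the unfed arm must show no exflagellation. If either check fails, titrate serum from 10% to zero, with and without glucose, in at least three independent cultures. If both pass, adopt 0.1%.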